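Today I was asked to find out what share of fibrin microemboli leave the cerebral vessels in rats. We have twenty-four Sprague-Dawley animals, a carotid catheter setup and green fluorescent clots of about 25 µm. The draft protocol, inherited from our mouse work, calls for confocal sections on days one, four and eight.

Will there be anything left for me to score? Mice keep clots for days, but in rats, clots this size can be missing from both vessels and parenchyma by 24 hours. All three groups could be blank.

I need hours, then. I will pilot at 0, 1, 3, 6 and 24 hours, because the rat evidence is thin and preparation may matter as much as species. Time zero will tell me whether clots arrive and stay fluorescent through processing.

A missed injection would also look blank, so I will add a modest, counted dose of red polystyrene beads and reject brains with hardly any. Green divided by red in the same sections, relative to time zero, estimates what remains, though fragments could inflate it. The main experiment goes where enough green survives.

With intravenous lectin and laminin staining, I can score particles as luminal, outside the lumen but within laminin, or beyond laminin. If I find none, I will report the tissue searched and leave the shares undefined. The week-long schedule suits beads, whose proportions I cannot assign to fibrin.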